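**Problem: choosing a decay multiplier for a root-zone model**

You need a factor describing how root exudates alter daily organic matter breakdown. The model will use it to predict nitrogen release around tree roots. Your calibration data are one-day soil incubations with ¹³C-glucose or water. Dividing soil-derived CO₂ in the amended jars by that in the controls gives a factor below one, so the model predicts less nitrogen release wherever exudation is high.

**Likely cause.** That factor describes respiration. A community that shifts to sugar as fuel may keep degrading organic matter for nitrogen, and gross release can increase severalfold while native CO₂ declines. Your forecast could therefore point the wrong way.

**Check.** Before fitting, repeat the incubation with companion jars for ¹⁵N pool dilution at every dose, including zero. Blend in 99 atom% ¹⁵NH₄Cl at roughly 3 mg N per kg, holding moisture constant. Harvest sets into 1 M KCl at 0, 4 and 24 hours. Determine ammonium-N per kg (M) and its ¹⁵N atom% excess (E), then calculate for each interval t:

Gross mineralisation = [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

Shorten the interval if ammonium runs too low to measure.

**Fix.** Compare each flux with its control. If both decline, a factor below one has support. If mineralisation increases instead, represent the two responses separately and do not reduce overall decay on the strength of CO₂.

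**Limits.** Gross release is not plant supply, because microbes take up ammonium too. It may also partly reflect microbial turnover. Evidence across soils is sparse, so test each soil you model, especially fertilised ones.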